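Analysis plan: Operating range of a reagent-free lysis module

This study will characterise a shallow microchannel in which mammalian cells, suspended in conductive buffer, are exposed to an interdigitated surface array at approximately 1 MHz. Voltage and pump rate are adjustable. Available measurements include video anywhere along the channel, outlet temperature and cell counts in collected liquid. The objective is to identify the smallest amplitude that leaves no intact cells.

The primary outcome will be threshold voltage versus mean speed, calculated as flow rate divided by channel cross-section. Stopped-flow observations will be excluded because negative dielectrophoresis holds stationary cells at low-field electrode centres, inflating the apparent requirement.

At each speed, we will decrease voltage in 1 V steps under continuous pumping, scoring after several transit times. A setting passes if cells enter, none exit, none accumulate, and cells reappear after switch-off. The lowest passing setting will be verified by effluent counting. Runs approaching 50 °C will be rejected as potentially thermal.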